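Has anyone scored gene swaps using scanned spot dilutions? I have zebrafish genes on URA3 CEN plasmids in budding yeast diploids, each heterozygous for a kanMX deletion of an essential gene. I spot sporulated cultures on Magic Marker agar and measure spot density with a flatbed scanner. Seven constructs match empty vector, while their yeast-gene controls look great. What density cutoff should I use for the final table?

Most people set a cutoff just above empty vector and reject everything below it, but weak rescue can sit within that background. Your scanner reads the same selection as ordinary plating, which can lose about a third of genuine rescues, sometimes even native ones. Your good controls establish only that strong rescue shows up.

Take all seven to the dissecting microscope, with both controls. Separate twenty tetrads apiece on YPD, and keep going until roughly fifteen G418-sensitive spores are Ura-positive. That suggests enough deletion spores inherited the plasmid too. Give slow colonies a week, then replicate onto G418, uracil dropout, and 5-FOA.

Spores that repeatedly grow on the first two but not the last mean complementation, even in tetrads with just three survivors. Consistently smaller colonies than the native gene gives mean partial rescue. Finding none counts as negative only if native rescue works and empty-vector deletion spores die. Otherwise, write "unresolved."

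Reports from other labs are mixed and that fraction is loosely supported, so tabulate spots and tetrads separately to see whether it applies to you.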